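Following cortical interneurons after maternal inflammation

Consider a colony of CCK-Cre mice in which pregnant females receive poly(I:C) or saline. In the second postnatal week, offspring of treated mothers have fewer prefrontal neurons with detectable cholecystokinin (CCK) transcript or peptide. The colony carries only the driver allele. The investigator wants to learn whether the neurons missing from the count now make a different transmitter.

The usual approach is to breed in a reporter allele, assuming that a silent gene leaves no Cre for a virus to use. That assumption can waste months. Recombination needs only sufficient Cre protein, which may outlast transcription or be supplied by transcription too weak to detect.

Test access directly at the planned injection age. In both groups, stain for Cre with CCK peptide, and separately with CCK transcript. For each animal, divide the number of Cre-positive, CCK-negative cells by all Cre-positive cells. Saline offspring supply the baseline. A higher fraction in treated offspring, with stable total Cre counts, indicates that affected neurons remain accessible.

Then promptly inject a Cre-dependent herpes simplex vector, which labels within about three days, whereas AAV usually takes weeks to peak. Classify every labeled neuron by CCK, GABA and VGLUT1. Measure leak in Cre-negative animals, since dismissing all CCK-negative cells as leak discards the neurons of interest.

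Support for this approach is limited to neonatal mice, and the duration of retention is unknown. If Cre is absent, inject earlier or use a permanent lineage label.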